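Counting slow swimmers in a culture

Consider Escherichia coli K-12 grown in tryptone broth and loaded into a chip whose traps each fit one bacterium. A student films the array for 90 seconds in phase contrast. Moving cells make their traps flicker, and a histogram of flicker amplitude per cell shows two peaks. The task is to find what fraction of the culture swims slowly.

A trapped swimmer can pass through prolonged quiet periods, so even a reproducible lower peak may mix lasting slowness with temporary slowness. To separate them, divide the intensity's standard deviation in sliding 5-second windows by an empty trap's. If the pooled ratios are bimodal, fit two Gaussians and use their weighted crossing as the boundary. Let q be each cell's share of windows below it. Mean q measures time spent slow, whereas the fraction of cells with q near one measures those staying slow. Report both with the duration, since longer filming may lower the latter.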